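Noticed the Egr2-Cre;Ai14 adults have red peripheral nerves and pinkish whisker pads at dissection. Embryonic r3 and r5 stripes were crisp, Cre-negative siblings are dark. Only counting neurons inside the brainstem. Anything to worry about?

No, that's what this cross should look like. Egr2 (Krox20) is expressed in boundary cap cells and myelinating Schwann cells, which accounts for the red nerves, and in hair and whisker follicles, which accounts for the pads. Ai14 is bright enough for both to show in room light. Crisp embryonic r3 and r5 stripes and dark Cre-negative siblings are the controls you'd want, so carry on.

For the counts, score tdTomato-positive cell bodies with a clear nucleus and a neuronal marker, because r3 and r5 also produce glia, and labelled axons and terminals can make an unlabelled neuron look red. NeuN suits most nuclei, though it is weak in some neurons, so fluorescent Nissl or HuC/D is a useful alternative. Large terminals such as the calyces of Held are particularly deceptive, so check in single confocal planes that the signal fills the soma. Leave the cranial nerve roots outside your outlines, since their Schwann cells will be bright right up to the entry zone, and set exposure on the neurons you're counting.

When you interpret the numbers, remember that the label records Egr2 expression at any point in a cell's history. It won't separate r3 from r5 descendants, and Egr2 can also be switched on later in some neurons. If a population turns up somewhere surprising, look for it at E14.5 to P0 before assigning it a rhombomeric origin. Red cells outside the original stripes can also simply have migrated there.

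The only animal I'd exclude is one that is uniformly red, including the liver and the whole brain, which would suggest germline recombination of the reporter. Keeping Cre and Ai14 in separate parents avoids that, and a glance at the liver during dissection is an easy routine check. If yours is the usual knock-in, keep the Cre heterozygous too, because it disrupts Egr2.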